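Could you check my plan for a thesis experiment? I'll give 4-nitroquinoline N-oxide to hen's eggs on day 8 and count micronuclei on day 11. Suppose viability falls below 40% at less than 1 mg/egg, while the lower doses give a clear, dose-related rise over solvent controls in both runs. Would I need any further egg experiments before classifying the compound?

You would not. Strong toxicity under roughly 1 mg/egg is a concern when micronuclei fail to increase, because day-8 dosing can then miss a genotoxin such as benzo[a]pyrene. That pattern calls for fresh range-finding and one day-9 dose, sampled on day 11.

Your scenario already includes a reproducible increase, so nothing has been missed. Check as usual that the controls are acceptable and that the responding groups have at least 40% viability. Then classify the compound as positive on the day-8 data.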